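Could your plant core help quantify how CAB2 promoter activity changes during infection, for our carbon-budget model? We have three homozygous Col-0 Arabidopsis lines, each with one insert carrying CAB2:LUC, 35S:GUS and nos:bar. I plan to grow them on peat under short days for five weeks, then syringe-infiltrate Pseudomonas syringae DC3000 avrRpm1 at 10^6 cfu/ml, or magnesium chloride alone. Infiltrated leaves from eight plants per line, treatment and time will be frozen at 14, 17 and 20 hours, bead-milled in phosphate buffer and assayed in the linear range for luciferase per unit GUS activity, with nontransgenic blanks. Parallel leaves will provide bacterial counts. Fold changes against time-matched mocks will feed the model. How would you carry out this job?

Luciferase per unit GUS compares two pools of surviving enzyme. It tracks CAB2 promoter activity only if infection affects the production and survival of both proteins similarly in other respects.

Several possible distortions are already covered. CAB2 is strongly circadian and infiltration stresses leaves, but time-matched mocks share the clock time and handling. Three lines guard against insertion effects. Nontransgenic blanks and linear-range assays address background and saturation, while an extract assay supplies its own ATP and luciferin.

What shows that the reference itself ignores infection? Nothing here does. At this dose cell death should be scattered, but Col-0 recognises AvrRpm1, and defence reprograms the surviving cells on whose machinery 35S depends. GUS synthesis or turnover could therefore change. A fall would hide CAB2 repression, while a rise would exaggerate it, in all three lines alike. GUS transcripts would be no safer, since they come from the same promoter. Results for 35S in infected leaves are mixed between labs, so the direction has to be measured for this construct.

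The job should go ahead with two changes. Harvest equal areas of infiltrated tissue, so that luciferase per area supplies the model's fold changes. Then calculate infected over mock GUS per area for every line at 14, 17 and 20 hours, and report LUC/GUS only where that value stays near one.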